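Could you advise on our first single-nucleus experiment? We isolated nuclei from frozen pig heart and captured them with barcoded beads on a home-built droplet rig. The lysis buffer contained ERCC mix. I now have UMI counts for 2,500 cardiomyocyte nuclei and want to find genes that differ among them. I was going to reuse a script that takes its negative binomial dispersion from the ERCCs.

A quick run of that script could label well-expressed, variable genes as uniform. It assigns the spike-ins' dispersion to every gene, although endogenous molecules counted in droplets can be much quieter, with little beyond Poisson sampling and depth differences. Here is what I would do.

First, strip out the ERCCs and obtain the endogenous total N for each of the n nuclei.

Next, use each gene's raw counts k to calculate M = Σk/ΣN and V = ΣN(k/N − M)²/(n − 1). Adopt V = M as your noise level, without estimating any dispersion.

Then generate repeated Poisson(N × M) counts to obtain null values of V/M. Select genes at your chosen false discovery rate, prioritising large excesses. For abundant genes averaging μ counts, look for ratios above 1 + 0.01μ too.

Finally, validate the rig, because this behaviour has not been consistent across labs. Encapsulate purified heart RNA and see whether endogenous genes stay near V = M. This will not test how evenly nuclei lyse, so confirm important candidates in sections.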